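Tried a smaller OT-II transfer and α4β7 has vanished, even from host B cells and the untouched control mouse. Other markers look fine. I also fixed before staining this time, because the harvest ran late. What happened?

Fixing first is almost certainly the cause. The usual antibody, DATK32, recognizes a conformational epitope on the α4β7 pair that fixation can destroy while other markers survive. A smaller transfer cannot remove staining from host B cells or an untouched mouse.

To confirm, split fresh mesenteric node or spleen cells three ways:

- Stain and run one portion live as your positive control.
- Fix one before staining, exactly as you did, which should reproduce the loss.
- Stain one and then fix it, which should preserve the signal.

If the live sample also fails, check the vial, the detector and whether the buffer contains EDTA, since binding needs divalent cations. If all three work, the antibody was probably left out of the mix.

Restaining the fixed cells is unlikely to help, so record α4β7 as unmeasured for this run. The other markers should be usable if their controls look normal, but you will need a repeat to learn how transfer size affects α4β7.

When a harvest next runs late, do the viability and surface stains first, fix in 1 to 2% formaldehyde for 15 to 20 minutes, wash, and refrigerate in the dark until morning. If there is no time even for that, keep the cells unfixed at 4°C in medium with serum and stain early, accepting some cell loss.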